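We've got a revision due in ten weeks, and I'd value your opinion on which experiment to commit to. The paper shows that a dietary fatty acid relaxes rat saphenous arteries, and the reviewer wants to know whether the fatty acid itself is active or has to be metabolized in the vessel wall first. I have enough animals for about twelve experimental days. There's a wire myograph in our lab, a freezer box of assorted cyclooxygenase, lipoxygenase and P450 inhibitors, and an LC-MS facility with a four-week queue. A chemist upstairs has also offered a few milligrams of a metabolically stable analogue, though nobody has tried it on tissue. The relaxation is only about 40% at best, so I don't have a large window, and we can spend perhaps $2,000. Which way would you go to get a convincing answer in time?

I'd commit to the inhibitor experiments, with the analogue as supporting evidence. They test whether metabolism is needed, whereas LC-MS only shows that metabolites form, and an inactive, untested analogue would tell you little.

- Spend days 1 to 6 comparing vehicle with combined blockade in paired rings. Typical choices are indomethacin (10 µM), baicalein (10 µM) and 17-ODYA (10 µM), preincubated for 30 minutes. With a 40% window, one large comparison beats several small ones.
- Pilot the analogue in spare rings early, over the parent's concentration range.
- If relaxation falls, use days 7 to 11 to test the inhibitors individually. If it survives, use them for full analogue curves and a second blocker, such as ETYA.
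- Keep day 12 for repeats.

Match precontraction, include time controls, and check a nitroprusside or levcromakalim response for nonspecific inhibition. Buy fresh inhibitors and fatty acid, since degraded blockers or oxidized lipid could falsely suggest direct action.

Preserved relaxation plus an active analogue makes a good case for the parent acting directly. Loss with one inhibitor, confirmed with an unrelated blocker of that pathway, supports metabolism.

Book a provisional LC-MS slot now and freeze treated and control vessels at minus 80°C. Submit them by week four if a pathway emerges and the quote fits your remaining budget.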